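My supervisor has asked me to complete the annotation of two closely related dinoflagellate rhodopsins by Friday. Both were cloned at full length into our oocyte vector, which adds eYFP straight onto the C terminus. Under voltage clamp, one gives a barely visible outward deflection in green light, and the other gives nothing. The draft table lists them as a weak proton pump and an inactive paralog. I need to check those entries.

Signing off now could turn a cloning artifact into a biological difference. Both might pump well, with the adjoining eYFP suppressing current or poor delivery hiding it. A short epitope would be no safe substitute. I will enter the silent one as undetermined.

Each gene needs an untagged clone with its own C terminus, plus a redesigned fusion. That fusion will run from rat gastric H+/K+-ATPase β-subunit residues 1–105 through the first ten Coccomyxa rhodopsin residues, my candidate without its predicted targeting peptide, the Kir2.1 Golgi trafficking signal and eYFP, to the Kir2.1 ER export signal. It has essentially one protein behind it, so I will keep the original clones for comparison.

Oocytes from one batch will get about 30 ng of cRNA, then two to three days at 16°C with 1 µM all-trans-retinal. I will step from −120 to +30 mV and include a proven pump.

If currents appear, they should persist without sodium or chloride and stay outward across pH 5.6–8.8. If none do, I will try untagged protein in a different assay.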